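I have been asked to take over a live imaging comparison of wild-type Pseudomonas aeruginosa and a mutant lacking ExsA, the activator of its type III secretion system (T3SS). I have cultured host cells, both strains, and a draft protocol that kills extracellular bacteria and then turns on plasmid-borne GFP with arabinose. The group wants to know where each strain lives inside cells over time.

First, I will replace the wild type's inducible plasmid with a T3SS-promoter GFP reporter, keeping arabinose for the mutant, which cannot activate that reporter. Induction can suppress secretion and cytoplasmic spread. Since the mutant is confined to vacuoles already, the draft could make the strains look too alike, even with healthy counts and bright bacteria.

Support for this is limited to one background and construct, so I will compare wild-type spread under both labels. I will also compare density-normalized supernatant proteins after triggering with 2 mM EGTA, with and without the plasmid, each with and without arabinose. A shared label must pass both tests.

I will infect at a multiplicity of 10, switch to 200 µg/mL amikacin plus propidium iodide at 3 hours, and bring mutant wells to 1% L-arabinose 30 to 45 minutes later. Hourly images from 4 to 20 hours will give me location in invaded, dye-excluding cells.

The reporter overlooks T3SS-off bacteria, so a full vacuolar count would need inside/outside antibody staining of parallel fixed wells.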